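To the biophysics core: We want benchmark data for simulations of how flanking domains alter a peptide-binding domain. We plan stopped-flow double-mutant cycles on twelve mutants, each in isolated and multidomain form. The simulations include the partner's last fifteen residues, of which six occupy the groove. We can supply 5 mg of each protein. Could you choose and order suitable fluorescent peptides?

Reply: Whatever we order will substitute for a larger partner, and will itself be part of what we measure. Coupling energies belong to protein, ligand and label together, so they needn't transfer between versions of a ligand.

An end-labeled hexamer would be the economical choice, but it could exaggerate the flanking domains' influence, and you might reject a sound simulation for missing couplings peculiar to our probe. Strong distal couplings can disappear with a longer peptide of similar affinity, leaving the two maps more alike. The reason is unknown, and your domain may behave differently.

We therefore propose both the hexamer and the native fifteen-residue peptide, each in wild-type and mutant form, against both constructs. If protein runs short, we'll use the longer pair on your intended benchmark residues and a few near-zero controls. For each length, we'll report multidomain minus isolated coupling with propagated errors. Score the simulations against the fifteen-residue values, since that is the length they model, and list any difference that doesn't persist at both lengths as specific to one peptide's complex.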